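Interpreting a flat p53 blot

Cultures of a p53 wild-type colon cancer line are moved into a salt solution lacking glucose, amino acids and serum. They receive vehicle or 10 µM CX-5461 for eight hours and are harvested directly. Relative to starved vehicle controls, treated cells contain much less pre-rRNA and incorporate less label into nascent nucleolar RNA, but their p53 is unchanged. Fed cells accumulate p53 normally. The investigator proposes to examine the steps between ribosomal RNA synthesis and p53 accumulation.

This proposal is sound. An absent p53 response misleads when the inhibitor has failed to produce the initial stress. That can happen after withdrawal of glutamine alone, where 1 µM CX-5461 leaves pre-rRNA undepleted and about 10 µM may be needed to move either readout. In the present case, both pre-rRNA and its synthesis have fallen against the proper control. The dose is effective, and the investigation can move downstream without further titration.

Translation is the first place to look. Total starvation suppresses protein synthesis, which supplies both p53 itself and the uL5 and uL18 that inhibit MDM2. This is the probable explanation, although it needs testing.

Measure new protein synthesis in fed and starved cultures, for example with a short puromycin pulse. In a separate set of starved dishes, restore glutamine to both vehicle and drug groups and follow p53, which is expected to rise in the treated cells. Keep the main samples unfed until lysis, since refeeding could induce the very response whose absence is being examined.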